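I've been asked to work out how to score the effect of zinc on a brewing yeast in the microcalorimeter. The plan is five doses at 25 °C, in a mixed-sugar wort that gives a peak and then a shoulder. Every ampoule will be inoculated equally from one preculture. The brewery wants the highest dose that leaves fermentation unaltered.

Uneven starting cultures are the obvious worry, but equal portions of one preculture take care of that.

What bothers me is giving one verdict on a process with several stages. Whatever stays unchanged can conceal whatever responds. A plant resistance gene can greatly reduce viral yellowing while leaves still curl, so a combined symptom score undersells it.

My early growth rate could be the stubborn symptom. It misses the shoulder and blends maximal rate with nutrient affinity, so I might approve too much zinc. In a lactic acid bacterium, a metal can spare early growth yet strongly alter a later phase. In yeast, that is only my suspicion.

To settle it, I'll plot heat flow against cumulative heat and mark the phases from the peak and shoulder. For each, I'll fit a saturating growth model to obtain maximal rate and the half-saturation constant, which rises as apparent affinity falls. I'll look for residual scatter below about 1.5% of peak power, then compare both parameters with the matching control phase, watching for shifts that offset each other.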